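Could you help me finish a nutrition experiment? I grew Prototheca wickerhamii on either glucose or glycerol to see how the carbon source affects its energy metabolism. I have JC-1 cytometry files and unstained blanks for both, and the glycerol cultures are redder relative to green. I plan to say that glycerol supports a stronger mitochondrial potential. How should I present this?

Your samples include no uncoupler control, and this is a species in which depolarizing with CCCP can push JC-1 redder. That behavior is only sparsely documented, so test it yourself. Repeat both cultures with and without CCCP under identical staining, and divide each background-corrected CCCP ratio by its solvent control's ratio. Values clearly below 1 provisionally support your reading, which a second uncoupler-validated probe should confirm. Anything else supports neither a stronger nor a weaker potential. For now, report the ratio, stating that the assay is unvalidated and has behaved paradoxically in this species.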